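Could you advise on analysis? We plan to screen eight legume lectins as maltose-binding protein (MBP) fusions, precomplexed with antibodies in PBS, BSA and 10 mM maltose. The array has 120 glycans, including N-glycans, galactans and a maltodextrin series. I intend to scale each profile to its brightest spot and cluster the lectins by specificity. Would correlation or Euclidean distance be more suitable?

Before choosing a metric, consider that all eight proteins share a binding module, and that you are suppressing it with a ligand weaker than some on the slide. Competition of that kind removes the feebler interactions first and can spare the strongest. Dense printing and antibody bridging probably help them persist. The remainder is reproducible and chemically coherent, so statistics will treat it as biology.

In your data, MBP could contribute the same maltodextrin peaks to every profile. Different lectins would look more alike, and a weak or inactive one might be scaled to a spot bound only by its tag. Either metric could then produce a convincing but false family of starch binders.

Maltose has a Kd near 1 µM, yet 10 mM can leave MBP on maltotriose and longer maltodextrins. Switch to maltotriose, whose Kd is near 0.16 µM. Preincubate for 15 minutes and bind at 10 mM, then use 1 mM in all washes, treating that less certain figure as a starting point. Include equimolar MBP alone with the same antibodies, with and without competitor, and check that even the longest chains go dark.

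Correlation distance is reasonable for comparing profile shapes. Before scaling, retain only signals present in all replicate spots and absent from the blocked tag control, and mark blank α-glucans as undetermined, since maltotriose could also inhibit a lectin that recognises them.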